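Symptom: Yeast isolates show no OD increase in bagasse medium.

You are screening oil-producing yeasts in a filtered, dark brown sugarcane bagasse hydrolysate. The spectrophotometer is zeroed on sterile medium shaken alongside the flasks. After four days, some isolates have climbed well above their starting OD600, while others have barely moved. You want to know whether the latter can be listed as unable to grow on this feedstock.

Fading medium could be hiding growth. Wild-type and tolerant Clostridium thermocellum can lighten poplar hydrolysate enough to read below a sterile blank. Whether your yeasts do likewise needs checking.

Read each mixed sample against water, spin it down, and promptly read its clear supernatant at identical dilution and path length. Subtract the supernatant value, both at inoculation and later, repeating the cultures if necessary. A rise beyond replicate scatter indicates growth, provided sterile medium treated identically shows no precipitate. Confirm doubtful isolates by counting cells. Until then, list their growth as unresolved.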